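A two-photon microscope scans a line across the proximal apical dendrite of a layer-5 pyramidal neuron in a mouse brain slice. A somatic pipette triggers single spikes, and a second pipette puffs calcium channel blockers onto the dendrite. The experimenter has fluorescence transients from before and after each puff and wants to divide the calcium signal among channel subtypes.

Fluorescence approximately follows S ∝ Σᵢ∫Iᵢ(V(t), t)dt, where every subtype's current Iᵢ depends on local voltage V. Therefore, 1 − drug/control isolates one selectively blocked term only if V(t) stays unchanged.

Here, ML218 plus NNC 55-0396 can shrink the spike, leaving T-type influx unresolved. N-type block can widen it through lost BK potassium current, raising calcium.

Reports are mixed, so check by imaging voltage at your scan site with each blocker. If calcium rises or the spike widens early, block BK first with 1 μM iberiotoxin. Then 1 − S(both)/S(iberiotoxin) estimates the share during the broadened spike.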